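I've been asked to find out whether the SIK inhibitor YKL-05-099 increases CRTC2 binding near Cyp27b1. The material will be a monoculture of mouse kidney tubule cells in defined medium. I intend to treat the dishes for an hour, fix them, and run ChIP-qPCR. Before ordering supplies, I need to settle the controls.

A hasty result could credit SIK inhibition with a hormone's work, if I were dosing mice. There this drug raises parathyroid hormone (PTH), so I'd start with SK-124 and, since labs get differing results, check PTH over time against vehicle myself.

But my dishes contain only kidney cells. With no parathyroid tissue, there is no source of extra PTH, and reasoning from the intracellular pathway is sensible. I don't need a hormone assay. I'll run drug against matched vehicle in independent cultures and compare CRTC2 enrichment as planned.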